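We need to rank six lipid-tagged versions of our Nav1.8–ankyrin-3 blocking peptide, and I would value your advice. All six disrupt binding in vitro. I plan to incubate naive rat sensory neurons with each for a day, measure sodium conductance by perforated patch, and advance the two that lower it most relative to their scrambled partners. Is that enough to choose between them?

That ranking could reward noise, toxicity, or direct channel block, because even effective ankyrin displacement leaves resting conductance essentially unchanged. You need sensitized neurons.

Following the day of pretreatment, stimulate each coverslip with 250 µM 8-Br-cAMP at 37°C for 30 minutes, then patch promptly. Match perforation times, as sensitization may wear off. This approach has limited validation, so first show that stimulation increases conductance in your scramble controls. Rank each version by its reduction against its stimulated partner. Keep a few resting coverslips too, and investigate any version that suppresses their current.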